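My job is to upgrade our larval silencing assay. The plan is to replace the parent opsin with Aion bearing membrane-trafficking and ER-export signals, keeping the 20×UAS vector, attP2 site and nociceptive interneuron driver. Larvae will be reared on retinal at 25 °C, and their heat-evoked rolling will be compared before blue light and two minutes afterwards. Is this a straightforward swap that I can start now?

The usual fear is that inhibition will fade before testing, but Aion closes with a time constant near 15 minutes, so two minutes is comfortable. What bothers me more is keeping the old dose for a version that reaches its destination more efficiently. An unchanged production rate then delivers more, and the excess can have effects of its own.

Here, retaining 20×UAS looks like holding expression constant, yet more channel should reach the neuronal surface. I would expect weakened rolling before the light, a smaller drop afterwards, and a mistaken verdict that the upgrade is a poorer silencer.

The vector has to change with the opsin, because the enhanced version needs less expression than its parent. In this circuit it impairs baseline nociception from 20×UAS and inhibits adequately from 5×UAS. The reason is unknown, so I can't assume that better shielding would cure it. I'll make a pUAST-attB line at attP2, without Syn21. My first experiment will compare dark-reared, retinal-fed larvae with parental and no-retinal controls, and I'll proceed to blue light only if their rolling agrees.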